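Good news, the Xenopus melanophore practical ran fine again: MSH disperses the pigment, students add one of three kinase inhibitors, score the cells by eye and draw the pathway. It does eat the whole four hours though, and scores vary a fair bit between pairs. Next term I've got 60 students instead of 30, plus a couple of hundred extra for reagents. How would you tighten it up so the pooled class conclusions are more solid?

I'd fix the scoring first, by having students photograph the same cells before and after treatment and score the images blind. Phones on cheap eyepiece adapters are good enough.

Then give each kinase a second, chemically unrelated inhibitor, even if you can only cover two kinases. Inhibitors of different kinases can block through one shared off-target, which pooling won't expose, so check yours for overlap at your doses. Students should draw a kinase as required only when both its inhibitors block dispersion.

- Give everyone a picture card of the 1 to 5 melanophore index and five practice images beforehand. Both partners then independently score the same 20 cells per well.
- Have each pair run no MSH, MSH plus vehicle, and MSH plus each of one kinase's two inhibitors, all in coded tubes. That gives at least ten pairs per kinase, each with its own controls.
- Save time by supplying ready-diluted aliquots and cells already aggregated with melatonin. Give the briefing during the inhibitor preincubation, and use one fixed endpoint, around 30 minutes after MSH. Aim for under three hours, and rehearse once to check timing and doses.
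- Pool results in a shared spreadsheet, plotting each pair's mean change as one point, since cells within a well aren't independent. Agree beforehand to exclude runs where the MSH control failed.

Spend the money on the extra cultures, adapters and second inhibitors first. If any is left, add forskolin with and without inhibitor, which lets students place a block upstream or downstream of cAMP production.

If microscopes are limiting, run two sittings of 30 from the same reagent batches. If scores still vary, measuring pigment area in Fiji makes good homework.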